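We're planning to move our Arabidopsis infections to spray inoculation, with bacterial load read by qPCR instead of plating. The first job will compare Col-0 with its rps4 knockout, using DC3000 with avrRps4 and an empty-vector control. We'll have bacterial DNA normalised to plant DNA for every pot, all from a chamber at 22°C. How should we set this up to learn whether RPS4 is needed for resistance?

Run it at 24°C as well. With infiltrated Col-0 leaves, losing RPS4 makes no difference to resistance at 22°C, partly thanks to SNC1, but leaves the plant fully susceptible at 24°C, where wild type holds. Changing the readout won't expose a gene that the plant is compensating for. The shift hasn't been established for spraying, and even infiltration results vary from lab to lab, so you need your own comparison.

Grow and spray both genotypes at both temperatures, with each strain. Include some infiltrated plants to see whether the shift appears in your hands by that route. Hold light and humidity equal, then trade chambers and repeat.

Take the log of each bacterial-to-plant DNA ratio. Protection is the empty-vector mean minus the avrRps4 mean. Confirm that sprayed wild type is protected, and cool down or troubleshoot if it isn't.

Full knockout protection at both settings leaves open either a backup or no role. If the knockout loses more protection at 24°C, adopt that setting for the measurement and report both.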